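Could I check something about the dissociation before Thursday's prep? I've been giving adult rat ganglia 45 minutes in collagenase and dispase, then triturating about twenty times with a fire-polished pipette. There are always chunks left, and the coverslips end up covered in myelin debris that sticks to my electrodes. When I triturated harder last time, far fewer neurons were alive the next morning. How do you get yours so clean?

It sounds like underdigestion, which forces you to triturate too hard. A BSA cushion should clear most of the myelin.

1. Trim the roots closely, since they supply most of the debris, and halve the ganglia.
2. Digest for 60 to 90 minutes at 37 °C in fresh enzyme, around 2 mg/mL collagenase and 2.5 mg/mL dispase.
3. Add DNase I (50 µg/mL) and triturate gently five to eight times. Let chunks settle, collect the supernatant, and repeat with a narrower pipette. Abandon stubborn pieces.
4. Spin through 15% BSA at about 200 g for ten minutes, brake off, and aspirate the myelin layer first.
5. Plate the pellet and rinse gently after two hours.

If the ganglia still resist, add a 20-minute papain digestion (20 U/mL) before the collagenase.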